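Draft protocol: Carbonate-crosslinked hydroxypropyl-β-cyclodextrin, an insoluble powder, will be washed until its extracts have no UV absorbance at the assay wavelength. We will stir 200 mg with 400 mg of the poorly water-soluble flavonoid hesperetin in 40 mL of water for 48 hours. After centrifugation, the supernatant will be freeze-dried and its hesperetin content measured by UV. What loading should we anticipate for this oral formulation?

Comments: Leftover synthesis reagents would be the usual concern for the assay, but your washing criterion answers it.

The weak point is a medium that suits the binding step while dissolving very little of the substance to be bound. An insoluble network can remain largely empty in such a medium, probably because it has access only to molecules already in solution.

Here nearly all of the 400 mg will remain solid, and centrifugation will take some loaded polymer down with it. Anticipate a few percent or less, which would probably understate this carrier considerably.

Full dissolution appears to outweigh the hydrophobic driving force. A concentrated ethanol soak with recovery of the solid can improve loading about tenfold, but the evidence is slim, so confirm it for hesperetin:

1. Check that absolute ethanol dissolves the drug at 10 mg/mL and leaves the polymer insoluble and not sticky.
2. Stir 200 mg of carrier in 40 mL of that solution for 48 hours at room temperature in the dark. Set up water and 50% ethanol alongside, filtering out any undissolved hesperetin before adding the carrier.
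3. Filter each, and dry the solids for three days at 25 °C.
4. Check against physical mixtures for drug crystals, which would inflate the assay.
5. Extract 20 mg in 10 mL of ethyl acetate, sonicating for an hour and stirring overnight. Choose the solvent by 100 × drug mass / carrier mass.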